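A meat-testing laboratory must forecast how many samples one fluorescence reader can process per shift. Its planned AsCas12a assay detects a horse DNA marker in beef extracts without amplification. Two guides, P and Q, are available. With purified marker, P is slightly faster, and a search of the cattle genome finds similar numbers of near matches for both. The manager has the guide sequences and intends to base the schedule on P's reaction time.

**1. Why might the forecast fail?**

Beef DNA can delay one guide severalfold more than another, even with equally frequent PAM-plus-seed decoys.

**2. Which guide is likelier to stay fast?**

Inspect the eight guide bases adjoining the PAM. Five or more purines with little GC is promising. Pyrimidine-rich seeds, particularly uracil-rich ones, usually lose the most time.

**3. What should determine the schedule?**

This tendency is unverified in cattle DNA, so run both guides in triplicate at the working beef DNA concentration. Subtract no-target controls, choose the earlier half-plateau time, and schedule from that guide's curves.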